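Cytokine staining is meant to reveal what a tissue's T cells can produce. For mouse dura, the brain's outer covering, it requires both enzymatic digestion and hours of stimulation. Digesting first reportedly leaves fewer survivors, possibly because newly separated cells withstand stimulation poorly, so the tissue is stimulated whole.

Colony counting is meant to reveal how many yeast cells survive a challenge. Mutants lacking the sugar trehalose, however, also die during dilution in saline, probably from osmotic shock, and are undercounted. Diluting in sorbitol is the recommended protection.

Both assays risk blaming the cells for a weakness introduced on the way to measurement.

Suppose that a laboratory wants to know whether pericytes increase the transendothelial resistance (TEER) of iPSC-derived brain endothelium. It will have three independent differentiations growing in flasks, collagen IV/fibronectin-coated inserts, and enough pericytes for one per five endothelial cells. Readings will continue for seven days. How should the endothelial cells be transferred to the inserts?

Transfer is the counterpart of digestion and dilution, and the quantity it depresses is monoculture TEER. It cannot be postponed until after the assay, so reordering, as with dura, is no help. The yeast solution, changing the liquid that receives the cells, is closer.

The additive has to be known from experience with this endothelium. Without the ROCK inhibitor Y-27632, even never-frozen cells can reach only half their potential TEER. Pericytes close the gap, and so receive false credit for inducing a barrier. Detach with Accutase for 15–20 minutes, resuspend each differentiation as one pool in endothelial medium with 10 µM Y-27632, and seed. After 24 hours, remove the drug from both compartments, then set half the inserts above pericytes, keeping all groups in endothelial medium.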